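A cancer biologist who sees a tumour's fluorescent protein in a mouse lymph node naturally assumes that the cancer has spread. Yet resident follicular dendritic cells collect that protein whether or not tumour cells arrive, so a node free of metastases can score positive.

PET tracking of injected cells has a similar weakness. Dying cells release their radioactive metal label, which settles in bone and suggests that cells have gathered there. In both methods, the label can make a journey that its source never makes.

Consider a case from primate breeding.

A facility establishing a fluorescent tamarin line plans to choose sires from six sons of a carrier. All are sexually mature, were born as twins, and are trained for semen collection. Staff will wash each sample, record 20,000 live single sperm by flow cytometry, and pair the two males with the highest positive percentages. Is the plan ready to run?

Here too, a movable product is taken as proof of its source. Sperm correspond to the node or bone, and the possible outside supplier is a twin, because tamarins exchange blood stem cells in the womb. The facility could pair a male with nothing to transmit.

In the related marmoset, limited evidence shows that a non-carrier with a transgenic littermate can have roughly a third of his sperm score positive. Deposition by sibling-derived immune cells is one unproven explanation. For tamarins this remains a suspicion, but the plan should wait for a check.

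Run transgene PCR on each male's sperm, with known positive and negative samples. Also culture skin fibroblasts, freeze and thaw them, and regrow them for at least five days to deplete blood-derived cells before PCR with a host-gene control. Choose sires from males positive in both tests, disregarding their fluorescence rank.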